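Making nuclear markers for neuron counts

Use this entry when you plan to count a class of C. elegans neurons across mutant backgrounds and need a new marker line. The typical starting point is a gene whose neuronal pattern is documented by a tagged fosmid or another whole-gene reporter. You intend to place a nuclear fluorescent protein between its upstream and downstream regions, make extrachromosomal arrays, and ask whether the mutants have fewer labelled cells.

1. Check which native introns your design removes, because flanks alone can lose a pattern. Those of glb-12 require native introns for somatic gonad expression from arrays. I think enhancers are the likeliest reason, though a neuronal gene may have no such dependence.

2. Amplify the missing introns as short genomic PCR products, taking all of them unless you know which matter. Do this even if your fluorophore has synthetic introns, which might not be adequate replacements.

3. Combine the fragments at 2–6 ng/µL (2 ng/µL each for three) with your linear PCR construct, borrowing the sensor dose of 50 ng/µL. Separate fragments work for glb-12 without recloning, which makes them the first thing to try here.

4. Inject a parallel mix without fragments at equal total DNA, so that DNA load does not confound the comparison.

5. Score the neurons in a wild-type background, using about ten animals from each of three lines per mix. An unlabelled neuron could otherwise be counted as missing.

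6. Cross into the mutants only lines that label the expected neurons, choosing the simpler mix if both succeed.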